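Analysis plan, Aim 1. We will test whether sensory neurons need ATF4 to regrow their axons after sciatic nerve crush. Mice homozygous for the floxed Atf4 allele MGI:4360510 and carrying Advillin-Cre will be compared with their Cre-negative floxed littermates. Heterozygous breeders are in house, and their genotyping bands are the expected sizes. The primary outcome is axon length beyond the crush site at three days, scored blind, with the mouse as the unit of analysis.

The allele number matters here, because MGI:4360510 reportedly acts as a null without Cre. Its loxP cassette disrupts the splice donor after exon 1, so both groups could lack ATF4 and regenerate alike even if the protein is essential. Since the evidence covers one colony and protein in one tissue, we will qualify our stock before breeding cohorts.

We will sequence both insertions, align them with wild-type Atf4, and examine suspect splicing by RT-PCR. Cre-free heterozygote intercrosses will be scored against the expected 25% homozygotes at weaning and followed for small eyes, low weight and deaths.

The deciding measurement is ATF4 protein in ganglia from injured homozygous and wild-type littermates, with c-Jun phosphorylation confirming injury. We will subtract background, normalize to loading, and divide the homozygote signal by the wild-type signal, judging shortfalls against wild-type variation. Blank wild types will prompt assay troubleshooting.

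Aim 1 proceeds unchanged only with a ratio near one, normal phenotypes and protein loss after Cre. An intermediate ratio adds wild-type controls throughout. Near zero, as we expect, we will substitute a validated allele or neuron-targeted knockdown.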